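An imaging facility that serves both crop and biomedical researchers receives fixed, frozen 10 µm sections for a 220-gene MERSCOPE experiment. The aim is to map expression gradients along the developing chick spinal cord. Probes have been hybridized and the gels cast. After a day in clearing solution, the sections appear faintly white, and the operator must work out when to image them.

The endpoint follows from how the image is formed.

1. Each transcript appears as a fluorescent spot, and detection depends on its contrast with the background.
2. Embedding anchors RNA to the gel, so the surrounding protein and lipid can be removed while transcripts keep their positions.
3. Those materials scatter light and contribute background. Where they account for the tissue's visibility, fading whiteness therefore tracks their removal.
4. This link breaks if something visible resists both protease and detergent. Cell walls probably do so in young wheat inflorescences, which can give good data without turning transparent. Such material needs a timed digestion, with readiness assessed from autofluorescence and DAPI staining.
5. The present specimen is chick spinal cord, which has no cell walls. The link in step 3 holds, and residual whiteness points to unfinished clearing.

The ordinary criterion therefore applies. The operator should keep clearing within the manufacturer's instructions for animal tissue until the sections are transparent, then stain and image them as usual.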